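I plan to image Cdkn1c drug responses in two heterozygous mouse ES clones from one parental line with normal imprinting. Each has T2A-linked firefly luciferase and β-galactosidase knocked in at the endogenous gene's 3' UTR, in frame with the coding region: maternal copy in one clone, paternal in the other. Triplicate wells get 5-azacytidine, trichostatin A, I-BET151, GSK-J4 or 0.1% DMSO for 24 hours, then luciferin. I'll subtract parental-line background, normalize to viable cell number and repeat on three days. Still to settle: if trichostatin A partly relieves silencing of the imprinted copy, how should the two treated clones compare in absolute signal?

The treated maternal clone should still be brighter. Cdkn1c is expressed from the maternal allele and silenced on the paternal one, so the paternal clone starts near background. Partial relief by trichostatin A should raise it above its DMSO control while leaving it below the maternal clone, whose active allele may also respond. The paternal clone may well show the larger fold increase, simply because its baseline is so low.

Could the insert itself create the drug response? It would have to supply its own transcription or disturb the imprinting controls. Here it is translated in frame from the endogenous transcript, so light depends on the native promoter. It also sits at the far end of the gene, away from the promoter and the distant imprinting control region, KvDMR1. Both clones carry the same insert, so any effect on transcript or enzyme stability is shared and should not reverse their order.

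The expected ranking, per viable cell after background subtraction, is treated maternal above treated paternal, with DMSO paternal lowest.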